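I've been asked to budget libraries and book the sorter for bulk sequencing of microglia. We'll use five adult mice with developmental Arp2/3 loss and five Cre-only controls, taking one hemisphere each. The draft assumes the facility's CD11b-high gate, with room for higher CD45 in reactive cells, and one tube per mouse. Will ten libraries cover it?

That number assumes one marker captures the same population in healthy and disturbed tissue. When a perturbation suppresses the marker, the cells it hits hardest may never be collected. After high doses of the inhibitor FDI-6, many cultured cells show no Hoechst-stained nucleus, for unknown reasons, so an analysis that starts from nuclei understates the damage.

Here admission depends on CD11b. Dim cells would go to waste, and ten perfectly consistent libraries could describe a misleadingly mild phenotype. Extra mice would only repeat the omission.

What I need to budget for is a split. In the one model supporting this, reactive microglia can remain CD45-low and form both CD11b-high and markedly CD11b-low populations. Nobody knows why, but the cells with reduced CD11b transcript have especially low homeostatic gene expression. Allowing for a CD45 rise won't recover them.

I'll budget fifteen libraries, two per mutant and one per control, and book a pilot first. There I'll gate live CD45-positive singlets, exclude CD3, CD19, Ly6C and Ly6G, and examine the full CD11b range beside a fluorescence-minus-one control. If the split appears, each mutant gets two collection tubes, and I'll record its fraction low/(low + high).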